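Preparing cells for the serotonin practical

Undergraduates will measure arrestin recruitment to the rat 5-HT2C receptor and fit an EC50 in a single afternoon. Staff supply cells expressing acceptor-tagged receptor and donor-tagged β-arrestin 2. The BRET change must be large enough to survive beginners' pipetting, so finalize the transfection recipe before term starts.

1. Dilute receptor plasmid from tenfold above to a hundredfold below a fixed, low arrestin dose, balancing with empty vector. Constitutively active receptor in conventional excess can engage arrestin early, leaving serotonin little to do.

2. Compare vehicle, saturating serotonin and an inverse agonist at every dilution. High resting BRET that drops with inverse agonist but barely climbs with serotonin signals overexpression.

3. Give the class the dilution with the biggest dependable serotonin increase. Confirm it in a fresh transfection, because this guidance is extrapolated from P2Y1.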